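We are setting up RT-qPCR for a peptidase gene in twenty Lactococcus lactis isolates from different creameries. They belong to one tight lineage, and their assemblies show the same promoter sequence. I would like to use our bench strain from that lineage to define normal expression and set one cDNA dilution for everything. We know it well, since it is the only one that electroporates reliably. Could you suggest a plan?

First find out why that strain electroporates so well. It may lack a restriction-modification system that its relatives use to destroy foreign DNA. Such systems often travel on mobile elements, and their methylation can change transcription from otherwise identical promoters.

Group B Streptococcus shows the risk. Around 91% of its CC17 isolates carry SagCOH1II, which obstructs transformation and raises nanR expression through methylation. The convenient laboratory strain BM110 lacks it and expresses nanR like a deletion mutant, making it an outlier in a very clonal lineage.

1. List the intact restriction-modification genes in your bench strain and all twenty isolates, including those on plasmids. This comparison matters most. If everyone shares the same active systems, this bias is absent and you can calibrate as planned.
2. For any system that differs, digest genomic DNA with an enzyme blocked by its methylation. Expect protection in carriers and cutting in noncarriers.
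3. Look for its recognition motif immediately upstream of the peptidase gene. Methylation-aware sequencing can identify the motif and confirm modification.
4. Count the carriers. At prevalence p, expect 20 × p, using a figure from your own lineage. If most carry a system your bench strain lacks, do not yet call that strain normal.
5. Run cDNA dilution series on one carrier and one noncarrier. An F-fold increase means log2(F) fewer cycles at full efficiency. Choose a dilution that keeps both in the linear range.
6. Run those two controls on every plate, and compare normalized expression between groups, using isolates as replicates. Noncarriers should resemble a noncarrying bench strain. Otherwise, investigate another cause.

The nanR example cannot predict your peptidase's response. Methylation may raise or lower expression, and often does neither. If your groups do differ, report separate baselines and describe typical expression using the majority group.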